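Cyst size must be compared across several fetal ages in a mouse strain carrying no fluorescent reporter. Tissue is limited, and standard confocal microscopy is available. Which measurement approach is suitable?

Use whole-mount immunofluorescence and estimate germ cells per cyst in three dimensions. It needs no reporter, uses one ovary per embryo and avoids cutting through cysts.

1. Fix ovaries in 4% paraformaldehyde for one to two hours at 4°C, then block in 5% serum with 0.5% Triton.
2. Stain for DDX4, E-cadherin and the bridge marker RacGAP (RACGAP1), with DAPI. Allow two to three days for primaries and one to two for secondaries, processing all ages together.
3. Clear and mount with a spacer, then image at 40x to 63x with steps of 0.5 µm or less in systematically chosen regions.
4. Count nuclei blind in Fiji or napari, recording both touching clusters and bridge-connected groups. Confirm that each ring joins two germ cells, since RacGAP also labels midbodies and remnants. Extend stacks to finish any cyst crossing an edge, since discarding these biases against large cysts.
5. Compare size distributions using about five embryos from at least three litters per age, accounting for embryo and litter in the analysis.

Contact overestimates cyst size because unrelated cysts aggregate, while bridges can underestimate it from about E17.5, when rings detach and leave wider openings. A trend seen with both measures is the most convincing. Avoid defining cysts by TEX14, which misses roughly half of bridges at E12.5 but few by E14.5, making maturation look like growth.

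If older ovaries stain or clear poorly, use 50 to 100 µm sections at every age and report the results as relative sizes. Sparse lineage labeling is better for following cyst growth and fragmentation, but requires new crosses. Pilot on one ovary of the oldest age, where penetration is hardest.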